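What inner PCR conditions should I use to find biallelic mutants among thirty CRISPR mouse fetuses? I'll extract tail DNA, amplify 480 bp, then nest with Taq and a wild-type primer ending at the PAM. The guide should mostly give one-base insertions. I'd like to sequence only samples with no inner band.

Best answer: You're asking one small change to deliver a true zero. Suppression often leaves a remainder that a sensitive detector can register. Speech software set to cancel a speaker's vowel variability can leave much of it in the headphones, probably through tracking errors, so the output needs measuring.

Similarly, Taq can extend your mismatched primer at 1.5 mM MgCl₂, making the fetuses you want appear to retain wild type.

Calibrate on wild type and sequenced one-base mutants. Try an annealing gradient, which can suffice at 16–30 cycles, though experience varies between labs. Also titrate MgCl₂ from 0.75 to 1.5 mM, in 0.05 mM steps at the bottom. Around 0.8–1.0 mM, indels can stay blank for 40–45 cycles while 1% wild type shows. Use conditions where wild type amplifies three times running and mutants never do.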